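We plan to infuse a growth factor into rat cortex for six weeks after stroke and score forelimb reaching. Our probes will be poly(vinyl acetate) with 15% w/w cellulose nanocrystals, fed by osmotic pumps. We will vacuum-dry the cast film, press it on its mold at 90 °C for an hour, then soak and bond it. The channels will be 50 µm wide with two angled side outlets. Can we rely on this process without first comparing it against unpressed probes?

Yes. Pressed 50 µm channels in this material survive bonding, and osmotic pumps feeding them discharge the expected volume over six weeks, on average. You need no unpressed comparison. Your outlets also gather less debris than a single tip opening.

Keep both the pressing and the width. Cast-only channels 100 µm wide lose half their depth or more by the end of bonding, and even pressed ones of that width can collapse in rat cortex.

Cast from DMF on PDMS and dry under vacuum at 60 °C for a week. Press film and mold between PTFE sheets as planned, starting with the least pressure that gets channels through bonding. Soak the layer and a pressed cover overnight in 20 °C water, and bond for 15 minutes at 50 °C.

Individual probes still need screening, as roughly four in ten fail. Submerge each and drive air from a 3 mL syringe at 100 µL/h. Require bubbles at the outlets only and plunger force below 1000 g. Build about twice the number you need, and implant those that pass.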